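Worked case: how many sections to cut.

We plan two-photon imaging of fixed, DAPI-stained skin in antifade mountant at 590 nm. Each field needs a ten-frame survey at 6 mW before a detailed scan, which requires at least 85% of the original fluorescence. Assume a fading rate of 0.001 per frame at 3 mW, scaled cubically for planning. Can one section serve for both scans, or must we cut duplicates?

The calculation takes an exponent from one group of dyes and applies it to another. Predictions made that way lean towards the original group, and mislead when the error can carry a result across a decision threshold. The error is probably present here: fixed DAPI at this wavelength appears to bleach with an exponent above 1 but no higher than 2, so the cube overstates the effect of raising power.

However, the survey passes even on that overstatement. Doubling power gives a predicted rate of 0.008 per frame, and ten frames leave about 92% of the fluorescence. A lower exponent only leaves more, and refining it cannot change the decision. Keep the cubic estimate, cut one section per specimen, and run both scans on it.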